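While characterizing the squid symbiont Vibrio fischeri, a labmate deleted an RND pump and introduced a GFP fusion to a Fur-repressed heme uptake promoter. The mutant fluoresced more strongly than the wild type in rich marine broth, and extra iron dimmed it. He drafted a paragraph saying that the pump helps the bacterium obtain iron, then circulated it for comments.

Accepting this paragraph could assign the pump a role in iron acquisition when the cells have plenty. In Vibrio cholerae grown in LB, efflux loss raises the heme receptor gene hutA through the envelope stress regulator CpxR, leaving other Fur targets unchanged. Extra iron turns that response off, presumably by repressing production of a siderophore that would otherwise accumulate. Dimming is therefore expected under either explanation.

That evidence comes from one background of another species, so he must establish what regulates his own promoter. He should choose at least three more Fur targets from separate operons and calculate their mutant-to-wild-type ratios in the same broth. He should also measure cpxP expression, then repeat the comparisons with cpxR deleted from both strains. A chelator control, with and without iron, will show whether the reporters can respond.

Several targets remaining high without CpxR would support iron shortage. An isolated increase that needs CpxR would indicate Cpx induction, while one that persists would suggest another regulator. For now, his paragraph should report increased promoter activity and leave iron status undetermined.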